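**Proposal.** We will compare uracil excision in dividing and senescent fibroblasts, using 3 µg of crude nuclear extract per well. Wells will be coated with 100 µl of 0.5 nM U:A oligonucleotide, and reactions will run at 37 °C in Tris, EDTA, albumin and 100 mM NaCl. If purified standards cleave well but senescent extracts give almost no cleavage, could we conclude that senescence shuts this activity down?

**Review.** Your standards contain one enzyme, whereas your samples contain everything that was extracted with it. Such accompanying material can suppress a sensitive measurement, and a clean control will never reveal the problem. Nanopore sequencing has a comparable hazard: DNA prepared from blood cultures after removing human cells can disable the sensing pores, probably through contaminants that come with it.

Here the likely offenders are native to the sample. Nuclei are rich in DNA-binding proteins, and you offer them little to bind except the substrate, which they probably cover. You could therefore report a shutdown in cells with plenty of working enzyme.

Without competitor DNA, expect weak activity that declines further above roughly 0.5 µg per well. Don't count on the salt or albumin to prevent this. Please add 1 µg/ml herring sperm DNA to every sample and standard, and show that activity is proportional to protein through 3 µg for both cell states. Also add excess purified glycosylase to some extract-treated wells before the alkali step. They should cleave as fully as wells given that enzyme alone before you interpret a low result.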